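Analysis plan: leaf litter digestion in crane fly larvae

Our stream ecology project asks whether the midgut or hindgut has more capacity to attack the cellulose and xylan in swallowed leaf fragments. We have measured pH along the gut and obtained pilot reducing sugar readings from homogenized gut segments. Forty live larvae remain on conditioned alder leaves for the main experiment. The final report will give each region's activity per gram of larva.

A ranking taken straight from the pilot could credit the midgut with enzymes that never meet a leaf fragment. The peritrophic membrane keeps solids away from the epithelium, yet tissue can hold most of a midgut's activity. If hindgut activity is mainly luminal, homogenates inflate only the midgut, and no normalization repairs that. We will therefore rank the regions by their contents.

1. We will weigh the larvae, pool two per replicate if needed, and isolate the midgut, anterior hindgut and posterior hindgut.
2. Each segment will be slit in its own dish, in about 100 µL of cold buffer at its luminal pH. We will open the peritrophic membrane and rinse gently without scraping.
3. Fluid and all leaf fragments will go into one tube, and the wall into another. Only then will we bead beat them.
4. We will centrifuge at 20,000 × g for 10 minutes at 4°C and save the supernatants.
5. To recover enzyme bound to particles, pellets will be washed with protease inhibitor solution, extracted in mild lysis detergent for 10 minutes on ice, and clarified.
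6. Both extracts will be assayed on xylan and microcrystalline cellulose at the regional pH, with matching blanks.

Activity per gram is (µmol reducing sugar per minute) × (extract volume / assayed volume) / (pooled body mass). We will add the two extracts, sum the hindgut compartments, and compare luminal totals within replicates. Individual compartments and walls will also be reported.

Intact segments from extra larvae should roughly match lumen plus wall, with any shortfall suggesting handling losses. Support for this bias is narrow and comes from wood feeders, so we will calculate each region's luminal share. Similar shares would mean that whole segments rank adequately here. Our conclusions will concern capacity, because actual digestion also depends on retention time.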